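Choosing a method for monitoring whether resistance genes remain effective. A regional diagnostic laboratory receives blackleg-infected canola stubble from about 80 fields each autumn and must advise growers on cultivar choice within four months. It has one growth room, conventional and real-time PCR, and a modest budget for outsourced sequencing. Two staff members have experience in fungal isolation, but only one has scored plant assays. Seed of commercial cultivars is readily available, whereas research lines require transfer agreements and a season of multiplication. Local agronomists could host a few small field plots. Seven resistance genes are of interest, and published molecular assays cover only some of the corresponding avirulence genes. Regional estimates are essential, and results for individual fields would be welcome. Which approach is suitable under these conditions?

Use molecular tests on cultured isolates for the genes with dependable markers, and cotyledon tests on a regional subset for the rest. Markers alone would leave gaps, while phenotyping everything would overload one room and one scorer.

In the first five or six weeks, collect about five single-pycnidium isolates per field, each from a different stem, and confirm Leptosphaeria maculans by PCR. Record the source cultivar, because its resistance determines which isolates you recover. Genotype all 400, using presence or absence PCR where virulence usually results from deletion, as with AvrLm1, and allele-specific assays or amplicon sequencing where point mutations matter, as with AvrLm4-7. An intact gene does not guarantee effective resistance: functional AvrLm4-7 masks recognition by Rlm3 and Rlm9.

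During months two and three, phenotype one randomly chosen isolate per field, about 20 per batch. Use commercial cultivars with declared resistance genes, a susceptible check such as Westar, and reference isolates. Inoculate eight seedlings per combination with 10 microlitres per wound at ten million spores per millilitre, hold near 20 to 22 °C, and score from 0 to 9 at 14 days. Include hosts for the marker-covered genes to validate those assays, and have the second staff member score alongside the first. Eighty isolates estimate a regional frequency to within about 11 percentage points, leaving month four for repeats and advice.

Commercial cultivars often stack genes or carry quantitative resistance, so report at cultivar level wherever a gene cannot be separated. A cultivar's background can also weaken a gene's response until some avirulent isolates look virulent, so check each with several avirulent references and a virulent one. Report high scores on weak or unchecked cultivars as undetermined, and retest on a line with a strong response before advising against that gene. Start transfer agreements now for research lines, ideally single-gene Topas introgression lines, to fill those gaps. Give individual growers their results as warnings only, since five isolates will miss a virulence present at 20 percent about a third of the time.

Add three or four sentinel plot sites next season to check that the results predict stem canker. If field-specific advice becomes the priority, quantitative assays on pooled DNA from 30 or more stems are better, though only for genes with validated markers.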